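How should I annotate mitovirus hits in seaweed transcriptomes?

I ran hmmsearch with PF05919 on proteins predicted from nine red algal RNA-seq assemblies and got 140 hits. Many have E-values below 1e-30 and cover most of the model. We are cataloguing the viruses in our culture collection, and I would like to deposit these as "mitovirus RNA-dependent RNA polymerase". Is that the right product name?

You can't tell yet. Those E-values show resemblance to the sequences used to build PF05919, which have included maturases and other reverse transcriptase (RT) relatives. Algal organelles can encode such proteins, and they may give long, strong matches.

Download the source alignment for your release and make a tree. Label its polymerase (RdRp) and RT branches using characterized members. If both are present, run hmmbuild on each group, score all 140 proteins against both models, and calculate:

difference = RdRp bit score − RT bit score

Only proteins with clearly positive differences go forward. Known RdRps and RTs left out of the models will show how close to zero is too close to call. A clean alignment needs no split.

Either way, drop anything that BLAST strongly matches to an RT or PalmScan calls RT-like. Before depositing, get two more lines of support, for example a PalmScan RdRp core and a Foldseek bit score above 100 against an RdRp structure. Don't discard a sequence just for matching an algal "hypothetical protein", which might itself be viral.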